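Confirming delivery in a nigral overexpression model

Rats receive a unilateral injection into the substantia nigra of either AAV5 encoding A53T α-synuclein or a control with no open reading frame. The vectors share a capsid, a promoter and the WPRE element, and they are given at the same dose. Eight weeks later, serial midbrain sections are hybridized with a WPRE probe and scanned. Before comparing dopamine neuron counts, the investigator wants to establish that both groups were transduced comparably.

Expect the control to stain more weakly even if delivery was equal. Coding transcripts fill the cell, whereas non-coding transcripts tend to appear as puncta, probably because they stay in the nucleus or decay faster. Optical density can therefore make a well-delivered control look underdosed. The gap can persist when the control dose is higher and α-synuclein has killed many neurons.

Judge delivery by anatomical spread. Using pilot sections and uninjected tissue, set a threshold that detects isolated puncta. Outline the territory containing labeled cells in each section, sum its area within the nigra, and divide by total nigral area. Avoid positive-pixel area, which rewards cell filling. Faint puncta throughout the nigra are consistent with success, while absent or misplaced label suggests an injection or assay fault.

For quantitative evidence, match doses by droplet digital PCR and measure tissue vector DNA before degeneration begins. Never use the density gap to exclude rats, normalize counts or raise the control dose.

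Evidence for this pattern is limited and these safeguards are unvalidated, so inspect your own sections at high magnification with a nuclear counterstain.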